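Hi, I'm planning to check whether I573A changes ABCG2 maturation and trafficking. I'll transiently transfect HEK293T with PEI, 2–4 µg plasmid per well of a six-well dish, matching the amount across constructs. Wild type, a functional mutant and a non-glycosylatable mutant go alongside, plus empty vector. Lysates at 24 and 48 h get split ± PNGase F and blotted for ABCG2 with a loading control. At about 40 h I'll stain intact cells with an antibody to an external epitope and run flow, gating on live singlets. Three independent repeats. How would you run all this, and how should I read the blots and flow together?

Let's start with what each measurement tells us. ABCG2 receives one N-glycan, at Asn596, in the ER, and the Golgi elaborates it. We therefore expect a broad mature band above a sharper immature one, with PNGase F collapsing both to the position of the non-glycosylatable control. Flow tells us what reaches the surface.

Could transient expression overload the ER, or leave too little time for maturation? To fake a defect, it would have to affect I573A much more than wild type and the functional mutant at the same dose. Maturation takes hours, so 48 hours is ample, and general overload would show in those controls. It may exaggerate a real defect, but is unlikely to invent one. If our antibody is 5D3, conformation can also alter staining severalfold, so we shouldn't interpret low flow signal alone.

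I'd run your plan with 2 µg throughout, parallel wells for blots and flow, and reducing gels, avoiding boiling, which can aggregate ABCG2. We quantify the mature fraction within each lane and total protein from the PNGase-collapsed band. Adding Endo H would identify the immature form directly.

If I573A stays mostly immature at 48 hours and stains weakly, we have impaired maturation and surface delivery, most likely through ER retention. Catching up between 24 and 48 hours suggests delay. Less total protein with a normal mature fraction suggests reduced expression or stability. Normal blots with weak staining suggest an altered epitope or post-Golgi trafficking, which surface biotinylation would separate. If both readouts match wild type, we have no detectable defect.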